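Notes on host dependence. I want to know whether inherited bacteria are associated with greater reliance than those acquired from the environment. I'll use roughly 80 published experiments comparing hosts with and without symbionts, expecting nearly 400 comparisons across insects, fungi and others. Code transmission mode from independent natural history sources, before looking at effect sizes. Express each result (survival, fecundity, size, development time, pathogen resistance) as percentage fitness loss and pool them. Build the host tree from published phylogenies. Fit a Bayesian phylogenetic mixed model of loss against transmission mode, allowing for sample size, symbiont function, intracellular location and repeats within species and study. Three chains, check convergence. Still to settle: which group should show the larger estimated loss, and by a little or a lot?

Inheritance ties a bacterium's reproduction to its host's, which favours helpful symbionts. It also delivers the partner so reliably that the host can lose functions the bacterium supplies. A host that must find its partner each generation sometimes fails, and so is under more pressure to cope alone. Both effects point towards greater loss when inherited bacteria are removed.

The main thing that could blunt this is the mix of associations in your sample. Many inherited bacteria are facultative and cost little to lose, while some environmentally acquired ones, such as rhizobia in nitrogen-poor soil, matter greatly. To erase the contrast, those cases would have to outweigh the many inherited nutritional symbioses in which removal nearly abolishes reproduction. I would expect them to produce broad overlap while leaving the order of the means intact.

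Pooling traits could also shift the gap, since a 20% reduction in size is not equivalent to a 20% reduction in survival. Reversing it would require the sensitive traits to be heavily concentrated in the environmental group, and nothing here suggests that. Make sure that longer development counts as a loss, and check the result using survival and fecundity alone. Also, nutritional function and intracellular location tend to accompany inheritance, so adjusting for them may shrink its coefficient and widen the interval. Showing both adjusted and unadjusted estimates will make that clear.

I would expect hosts of inherited bacteria to show the larger loss, and by a substantial margin. My rough estimate is around twice the loss, or a few tens of percentage points, with the size less certain than the direction. Your design can test that association, although it cannot tell you whether inheritance or dependence evolved first.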